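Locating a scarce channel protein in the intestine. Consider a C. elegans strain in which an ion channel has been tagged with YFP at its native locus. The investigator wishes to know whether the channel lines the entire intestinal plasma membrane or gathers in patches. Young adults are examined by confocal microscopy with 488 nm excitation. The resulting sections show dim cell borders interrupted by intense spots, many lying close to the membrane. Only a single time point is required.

Such spots cannot be assumed to be channel clusters, since gut granules fluoresce naturally. Subtracting a uniform background fails because the granules are unevenly scattered. The remedy is brief heat fixation, which almost extinguishes them while generally sparing fluorescent proteins anchored in membranes.

Adults are washed in S medium without anesthetic, drained, and covered with roughly 1 ml of water at 95°C. After the shortest effective interval, sought between a few seconds and a minute, they are promptly cooled, returned to S medium and mounted on agar.

The technique rests on limited visual comparisons, so every reporter requires same-day live controls under identical settings. In untagged animals, residual intestinal autofluorescence equals (fixed − background)/(live − background) and should be much less than one. In tagged animals, borders clear of granules must agree in brightness and arrangement before any patches are believed.

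Living specimens remain necessary for soluble, peripheral membrane, nuclear interior and mitochondrial reporters, all of which are poorly preserved. They are also needed for studying lumen shape, because heat turns the flattened lumen into a tube.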